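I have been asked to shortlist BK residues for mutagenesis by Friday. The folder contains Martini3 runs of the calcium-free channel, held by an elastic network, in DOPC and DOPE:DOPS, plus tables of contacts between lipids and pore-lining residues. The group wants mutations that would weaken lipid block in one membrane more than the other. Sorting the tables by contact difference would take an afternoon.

Before sorting, I need to know which state made these contacts. Atomistic calcium-free BK usually loses its water and admits tails, whereas this model may stay wet. I could end up mutating residues that merely touch visiting headgroups. At about four heavy atoms per bead, a couple of beads falls well short of the twenty or so atoms associated with tail block.

I will count cavity water first, since experience with this problem is thin and our network may behave differently. Then I will build wet and dry versions of both membranes. For the dry ones, I will clear the cavity and add a water-only repulsive sphere of about 1.1 nm radius, tuned to empty nothing else. All four systems get backbone restraints of about 1 kJ/mol/nm² and tens of microseconds across independent replicas.

I will tabulate headgroup and tail contacts separately for each state. If drying removes the membrane difference, I have no basis for promising membrane-selective block mutants. Forced drying does not reproduce side-chain rearrangements, so my shortlist also needs atomistic checking.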